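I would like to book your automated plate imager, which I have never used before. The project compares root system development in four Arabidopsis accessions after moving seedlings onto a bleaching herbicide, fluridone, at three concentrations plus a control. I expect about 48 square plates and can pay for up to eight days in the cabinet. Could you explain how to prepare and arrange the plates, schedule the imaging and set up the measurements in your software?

I can't take bookings or see which system your facility runs, so ask its manager about capacity, plate format, software and training. I would request all eight days, allowing seven for growth plus setup.

1. Pour 12 cm square plates with 50 mL of half-strength MS, pH 5.7, 1% agar and 1% sucrose, which sustains bleached seedlings. Try 0, 0.1, 0.3 and 1 µM fluridone, added at about 55°C, with 0.1% DMSO throughout. Pilot these first, and go tenfold lower if all stall growth.

2. Sterilise seed, stratify for three days and grow vertically for five days before your booking. Sow about 200 per accession so you can select uniform seedlings.

3. Transfer two seedlings of each accession to every plate, varying their order. This gives 12 plates per treatment and 24 seedlings per combination. If roots overlap in the pilot, use one of each.

4. Mark each root tip's position with a small dot beside it on the back, label the edges and seal with micropore tape. Dry the agar surface well beforehand, because condensation ruins tracing.

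5. Load plates vertically in 12 blocks, each containing all four treatments in random order. Use 22°C, 16-hour days and about 100 µmol photons per square metre per second, keeping light even because it affects bleaching.

6. Image immediately and then every six hours, using infrared at night if available. Daily images suffice if emergence timing doesn't matter. Aim for 20 to 40 µm per pixel, and check focus and fogging the next morning.

7. Calibrate against a ruler, then measure primary length, growth rate, and lateral number, position and length. Check about 20 tracings by hand. SmartRoot or RootNav will serve if the supplied software struggles.

Score laterals above and below the transfer mark separately, since fluridone tends to increase their number on existing root and reduce it on new growth, and these effects can cancel in a total. Compare each zone with its control at three to four days as well as at the end, because day seven probably combines an early rise in auxin with later carotenoid deficiency. Report counts and zone lengths alongside density, calculated over the stretch from the root-shoot junction to the youngest emerged lateral. Test the accession by dose interaction with plate as a random effect.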